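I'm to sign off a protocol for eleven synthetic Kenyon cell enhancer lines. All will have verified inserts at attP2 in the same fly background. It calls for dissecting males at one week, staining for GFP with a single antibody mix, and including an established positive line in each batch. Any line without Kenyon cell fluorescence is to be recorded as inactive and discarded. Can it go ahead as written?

A failed stain is what I'd normally fear, but the positive line in each batch covers that.

What bothers me is that the control's cells are standing in for cells in other animals. When the population itself goes unobserved, I can't distinguish a reporter that is off from cells that have vanished or changed type. Kenyon cells may be affected in some of these lines, though I don't know how often or why. We could then discard a functional design along with an unnoticed phenotype, and neither attP2 nor insert verification would warn us.

I'll amend the protocol first. We'll add mouse anti-Dachshund to rabbit anti-GFP, with distinct secondaries, and image the complete Kenyon cell clusters in about ten brains per line. An inactive call will require a Dachshund pattern matching the control's. Brains with no Dachshund at all mean restaining. Lines missing both signals in the clusters, with Dachshund visible elsewhere, will be kept and recorded as inconclusive.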